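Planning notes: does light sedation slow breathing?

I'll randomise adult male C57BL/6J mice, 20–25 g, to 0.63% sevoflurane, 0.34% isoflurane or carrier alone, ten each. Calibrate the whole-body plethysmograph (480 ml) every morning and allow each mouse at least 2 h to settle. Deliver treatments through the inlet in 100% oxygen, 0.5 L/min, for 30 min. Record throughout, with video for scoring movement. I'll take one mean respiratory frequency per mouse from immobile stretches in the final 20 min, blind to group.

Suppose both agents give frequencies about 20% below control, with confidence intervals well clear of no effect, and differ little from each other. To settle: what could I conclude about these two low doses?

Your comparison depends on what an immobile mouse is doing in each group. After two hours of settling, a still control may be asleep or quietly awake, whereas a still treated mouse may be sedated. Sleep slows breathing, so sleeping controls would tend to shrink your difference. Stationary sniffing in controls could inflate it, but would need to occupy a substantial share of the scored time to explain 20%. That is unlikely in habituated animals, and sniffing is easy to recognise on the trace.

Cooling could also contribute, because anaesthetics impair thermoregulation and mice lose heat quickly. However, these doses are both roughly a fifth to a quarter of the minimum alveolar concentration (MAC). Explaining the whole effect would probably take a fall of a few degrees, which is unlikely during such a light, brief exposure. Any smaller contribution would still be a consequence of the drug.

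Slow chamber filling is not a concern either. A 480 ml chamber at 0.5 L/min has a time constant of about one minute, so it reaches about 95% of the inlet concentration in three minutes. Mice take up both agents quickly, and your final 20 minutes should represent nearly steady exposure.

You could conclude that 0.63% sevoflurane and 0.34% isoflurane each lower respiratory frequency by about 20% relative to carrier in immobile adult male C57BL/6J mice breathing oxygen, during minutes 10 to 30 of exposure. Oxygen is common to all groups, so it defines the conditions without confounding the comparison. The agents have similar observed effects at these roughly matched doses, with the confidence interval on their direct difference showing how similar. Report this as slower breathing, since a claim of hypoventilation would also need tidal volume or carbon dioxide measurements.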